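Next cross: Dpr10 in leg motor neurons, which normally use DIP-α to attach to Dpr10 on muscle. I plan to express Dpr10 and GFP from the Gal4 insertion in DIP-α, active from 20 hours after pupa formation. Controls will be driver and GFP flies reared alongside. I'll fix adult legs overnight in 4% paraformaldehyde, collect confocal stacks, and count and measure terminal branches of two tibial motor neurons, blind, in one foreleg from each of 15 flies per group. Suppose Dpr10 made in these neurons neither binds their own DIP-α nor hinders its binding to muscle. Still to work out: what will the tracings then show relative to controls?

If you ended up with a misleading branching defect despite normal controls, I would look first at what only the experimental flies carry, which is an extra, strongly expressed surface protein. Driver and GFP flies cannot reveal a burden on secretion or nonspecific stickiness. That burden would have to be heavy enough to stall growth or displace guidance receptors, though. Fly motor neurons generally tolerate Gal4-driven membrane proteins, and expression here begins after the neurons are born and their axons have started into the leg. You have also stipulated that DIP-α still binds muscle normally. A substantial defect from load alone is possible but unlikely.

I would look next at the tracing. A second UAS transgene could share out Gal4 and dim the GFP, making fine branches seem absent. It would need to push those branches below detection through the cuticle, and one additional construct usually changes brightness modestly, if at all. Dimming on that scale should also be apparent in the parent axons in your stacks.

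Finally, the Gal4 insertion may disrupt DIP-α, which is on the X chromosome. Males carrying it could then lack the terminal branches regardless of Dpr10, so use heterozygous females in both groups. That problem would show in your driver controls, however, and one working copy should support normal targeting.

Under your supposition, I expect the tracings to look like the controls. Both tibial motor neurons should reach their usual muscles and form terminal arbors with similar branch numbers and lengths, within ordinary fly-to-fly variation. Their DIP-α remains available, the muscle still presents Dpr10, and nothing in the plan is likely to produce a consistent loss of branches.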